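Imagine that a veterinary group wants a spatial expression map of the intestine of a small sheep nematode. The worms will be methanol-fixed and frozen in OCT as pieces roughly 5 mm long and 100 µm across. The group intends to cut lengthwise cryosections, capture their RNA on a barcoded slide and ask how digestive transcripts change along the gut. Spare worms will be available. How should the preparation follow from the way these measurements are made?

A hasty map could show a transcript ending partway along the gut when it is really the section that has left the gut. The slide records only tissue that lies within the slice.

Treat the piece as a straight cylinder of length L and diameter d. At an angle θ to the cutting plane, its ends differ in depth by L sin θ. That offset equals the whole diameter when sin θ = d/L. Here d/L is 0.02, so the angle is just over one degree. Aligning the block face does not control this angle, because the worm need not be parallel to the face. Laying the worm on a flat surface parallel to the cut should reduce it.

In thin, methanol-fixed Brugia malayi, re-embedding onto flattened OCT does make intact longitudinal sections easier to obtain, on the evidence of bench experience rather than counted yields, and RNA integrity stays about the same. Geometry is the likely explanation, though fresh OCT might instead give better support. For a sheep nematode, this is a starting point whose benefit is unknown, so proceed as follows.

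1. Wash three times in PBS, fix in 100% methanol at -20 °C for 5 minutes, and stain briefly with hematoxylin for visibility.
2. Cover 5 mm pieces with OCT, freeze immediately and store at -80 °C.
3. Re-embed half of a few matched spares. An untested first approach is to shave an OCT bed flat on the chuck, preserve the head angle and chuck rotation, and lay the trimmed piece down under fresh OCT to freeze.
4. Have one operator cut re-embedded and original blocks alternately at 8 µm, counting intact full-length sections.
5. Compare RNA integrity numbers in duplicate, pooling sections from 2-3 pieces per extraction.

The geometry predicts more complete sections after re-embedding. With that result and similar RNA integrity, re-embed the mapping specimens, and otherwise keep their original blocks.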